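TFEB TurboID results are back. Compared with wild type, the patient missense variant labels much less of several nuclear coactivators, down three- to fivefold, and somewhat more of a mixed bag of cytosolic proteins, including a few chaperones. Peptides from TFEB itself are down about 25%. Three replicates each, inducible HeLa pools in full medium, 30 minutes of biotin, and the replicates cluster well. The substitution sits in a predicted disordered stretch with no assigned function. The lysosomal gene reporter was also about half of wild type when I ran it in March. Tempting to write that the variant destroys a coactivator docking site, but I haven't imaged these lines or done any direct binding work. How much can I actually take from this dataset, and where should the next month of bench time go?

You can say that the variant shows reduced proximity labelling of nuclear coactivators, but my first bet is that less of it reaches or stays in the nucleus. That would explain the cytosolic gains and weaker reporter without any lost docking site. A 25% drop in TFEB peptides is unlikely to explain a three- to fivefold loss alone, and the chaperones may simply reflect location.

Spend the first week imaging both lines in full medium and after Torin 1 (250 nM, one to two hours). TFEB is mostly cytoplasmic in fed cells, so your coactivator signal probably comes from a small nuclear pool. Measure nuclear to cytoplasmic ratios at matched expression. Meanwhile, normalise the proteomics to bait and check whether nuclear proteins fell generally or coactivators selectively.

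If localisation differs, use the remaining weeks on phospho-S211, phospho-S142 and 14-3-3 binding, with a leptomycin B time course to help separate poor import from faster export. Even a distant substitution might raise phosphorylation at these inhibitory sites. If it does, compare variant and wild type with and without the affected serine changed to alanine, since restored labelling would favour altered regulation over a lost docking site. Test whether an added nuclear localisation signal rescues activity.

If localisation matches, or Torin equalises it, repeat the labelling under those conditions and measure targets such as GPNMB and CTSD by qPCR. Keep induction low and ideally deplete endogenous TFEB, which can dimerise with the variant and mask defects. A persistent, selective loss would justify ChIP-qPCR to check promoter occupancy, then binding assays with purified fragments, which the docking claim needs.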